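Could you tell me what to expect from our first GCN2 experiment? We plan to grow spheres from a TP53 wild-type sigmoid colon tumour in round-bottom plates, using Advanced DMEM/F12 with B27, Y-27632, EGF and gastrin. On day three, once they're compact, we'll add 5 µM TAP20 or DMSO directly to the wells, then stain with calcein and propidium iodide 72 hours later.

By adding drug directly, you carry everything that helped the cells survive plating into a test of whether they die. A survival aid may go on working after its job is done, and then a vulnerable cell can look indifferent to treatment.

In your recipe that aid is Y-27632, so you may well see little difference from DMSO and conclude that this tumour doesn't need GCN2. Yet compact colon spheres run short of nutrients internally, even in rich medium, and GCN2 inhibition can kill their cores within three days. Y-27632 can all but eliminate that response. The killing seems to require working TP53, which makes yours a reasonable candidate. Support comes from few cultures and one inhibitor, and other labs' results are mixed, so test this prediction directly.

Wash the spheres on day three and divide them between media with and without Y-27632, giving each its own DMSO and TAP20 wells. Make sure withdrawal alone neither harms nor loosens them. Measure background-corrected propidium iodide in core and rim, and confirm apoptosis with cleaved caspase-3.

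Should both media give nothing, check that TAP20 prevents ATF4 induction on starvation. Killing in low glutamine is too disputed to serve as that control. Should the drug kill cores only after washout, Y-27632 was hiding the response, and you should leave it out when dosing.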